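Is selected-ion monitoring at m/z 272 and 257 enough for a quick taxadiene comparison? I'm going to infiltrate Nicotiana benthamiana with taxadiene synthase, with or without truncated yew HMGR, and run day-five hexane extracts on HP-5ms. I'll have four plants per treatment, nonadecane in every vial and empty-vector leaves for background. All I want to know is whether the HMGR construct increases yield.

No. Truncated HMGR raises a plant compound that almost coelutes with taxadiene and gives both of your ions, plus 122 and 107, so you could see a spurious increase despite clean empty-vector runs. Add leaves expressing the HMGR construct alone and switch to full scans. Compare them with your two synthase treatments, watching for the compound's extra ions at 218, 203, 175 and 147. If it is present, try a new oven program or column first. Integrate taxadiene only after separating the peaks, or else report the effect as undetermined.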